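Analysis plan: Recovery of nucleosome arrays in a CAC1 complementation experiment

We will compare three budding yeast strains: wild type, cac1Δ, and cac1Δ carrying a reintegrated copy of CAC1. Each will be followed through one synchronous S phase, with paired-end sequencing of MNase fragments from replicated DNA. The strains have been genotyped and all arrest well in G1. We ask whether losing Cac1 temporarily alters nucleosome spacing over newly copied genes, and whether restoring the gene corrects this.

Replication is semiconservative, so heavy DNA copied once in light medium becomes separable by density without any change in its chemistry. We will use this property in all three strains. The usual release into 50 μM EdU can elicit a checkpoint response and severely disrupt S phase in cac1Δ while sparing wild type. Apparent rescue might then mean only restored EdU tolerance, and delayed sampling would not resolve the ambiguity.

**Samples.** Cultures will be uniformly labelled at 30°C using ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate. Alpha-factor arrest will last 90 minutes in heavy medium and, after filtering and washing, 60 minutes in light rich medium. Washed cells will enter EdU-free light medium at 23°C. Fixation will begin near 33 minutes, recur about every five until 60, and end at 80, subject to replication timing.

**Separation.** Purified MNase products will be centrifuged in CsCl (1.4 g per gram of Tris-EDTA) in a vertical rotor at 65,000, 50,000 and 28,000 rpm for 50, 18 and 3.5 hours respectively. Heavy-light and heavy-heavy DNA, recovered from approximately 20 fractions, will be dialysed and sequenced.

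**Quality control and timing.** Early heavy-light coverage must peak at origins and expand similarly across strains. To allow for stochastic initiation, age will be defined as the one-sided distance from isolated origins containing 50% of reads, divided by 1.6 kb/min.

**Outcome.** We will measure promoter-aligned peak spacing in replicated heavy-light DNA relative to unreplicated heavy-heavy DNA from the same digest, corroborated by dinucleosome lengths. Rescue will mean loss of the mutant's transient widening at matched ages.

**Limits.** Enrichment will be around sixfold. We will draw no conclusions about DNA younger than about five minutes, by which time wild-type organization is nearly restored. Support for the EdU incompatibility is qualitative and confined to one mutant, so any supplementary EdU time course will require labelled and unlabelled controls for S-phase progression and checkpoint activation.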